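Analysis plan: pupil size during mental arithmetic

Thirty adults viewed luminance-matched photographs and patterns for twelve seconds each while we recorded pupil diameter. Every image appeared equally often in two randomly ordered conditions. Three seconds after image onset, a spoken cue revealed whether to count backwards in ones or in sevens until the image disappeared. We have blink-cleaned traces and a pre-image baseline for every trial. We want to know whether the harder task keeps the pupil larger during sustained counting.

We will average baseline-corrected diameter from five to twelve seconds, when counting is under way, and compare the two tasks within participants using a paired test.

Dropping the opening seconds loses information when image categories are being compared, because even luminance-matched categories can diverge within about half a second. Here, both conditions use the same images, and participants learn their task only at three seconds, so the opening response cannot contain a task effect. Our question concerns sustained effort alone, and the usual late window measures it appropriately.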